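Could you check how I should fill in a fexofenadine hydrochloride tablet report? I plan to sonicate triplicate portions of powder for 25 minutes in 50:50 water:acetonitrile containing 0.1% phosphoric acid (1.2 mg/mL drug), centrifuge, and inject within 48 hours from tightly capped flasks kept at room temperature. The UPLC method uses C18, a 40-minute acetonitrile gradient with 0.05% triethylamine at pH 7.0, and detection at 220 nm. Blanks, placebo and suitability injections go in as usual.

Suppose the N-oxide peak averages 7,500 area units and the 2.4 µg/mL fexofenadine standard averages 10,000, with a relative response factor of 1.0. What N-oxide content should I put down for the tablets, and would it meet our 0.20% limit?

On the face of it, the calculation is straightforward. With a response factor of 1.0, the N-oxide concentration is 7,500/10,000 × 2.4 µg/mL, or 1.8 µg/mL. Dividing by 1,200 µg/mL of drug gives 0.15%, with the standard and sample concentrations expressed on the same salt basis. As a cross-check, your standard represents exactly 0.20%, and your peak is three quarters of its size.

What could undo that is N-oxide forming in the flask. Fexofenadine is a tertiary amine, sonication can generate traces of peroxide, some excipients carry peroxides too, and your solutions may stand for two days. A placebo injection wouldn't reveal this, because it contains no drug to oxidise.

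But N-oxidation needs the nitrogen's lone pair to be available. Your 0.1% phosphoric acid puts the diluent at roughly pH 2 to 3, many units below the amine's pKa of roughly 9, so practically all of the drug is protonated. Trace peroxide at room temperature should make a negligible amount of N-oxide in 48 hours under those conditions. The drug does meet pH 7.0 on the column, but only for minutes and with no added oxidant. Besides, any oxidation during preparation would push the result upwards, so it couldn't make a failing batch pass.

Could the result be too low instead? The tablets would need to contain a third more than you measured just to reach the limit. The N-oxide should dissolve readily at this concentration after 25 minutes of sonication in acidic aqueous acetonitrile, and tight caps prevent evaporation from shifting the concentrations.

So the simple calculation holds. With your usual blanks, placebo and suitability injections acceptable, put down fexofenadine N-oxide as 0.15%, the mean of three preparations, which meets the 0.20% limit.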